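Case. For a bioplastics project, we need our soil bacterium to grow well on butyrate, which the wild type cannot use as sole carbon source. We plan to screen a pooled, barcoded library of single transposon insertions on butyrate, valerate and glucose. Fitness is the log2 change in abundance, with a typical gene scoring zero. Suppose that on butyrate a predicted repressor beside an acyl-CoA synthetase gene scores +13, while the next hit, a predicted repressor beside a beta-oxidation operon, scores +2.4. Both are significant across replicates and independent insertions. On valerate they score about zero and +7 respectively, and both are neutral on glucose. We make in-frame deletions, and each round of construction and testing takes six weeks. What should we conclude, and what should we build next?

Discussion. A score of +13 is about 8,000-fold enrichment, against fivefold for +2.4, so my first impulse is to delete the synthetase's repressor and ignore the other. But the typical mutant cannot grow here. That makes +13 roughly thirteen doublings against a stationary background, which could mean a four-hour doubling time over two days or thirteen hours over a week. It shows growth without showing good growth.

Could either hit be a stray secondary mutation? Independent insertions make that very unlikely. A general growth advantage does not fit the neutral glucose scores. Polar effects on neighboring genes remain possible, but in-frame deletions will test that anyway.

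Is the smaller hit just scavenging something the winner releases? It might be, yet its +7 on valerate, where the first mutant gains nothing, suggests that it really does raise capacity for short-chain acid breakdown.

Butyrate must be activated to its CoA ester and then oxidized. The simplest reading is that activation limits butyrate use, whereas valerate is already activated well enough for oxidation to be limiting. If so, derepressing oxidation alone should do little on butyrate, because those enzymes receive hardly any substrate. The +2.4 was measured with the upstream step still nearly shut, so it cannot tell me what that deletion is worth once the step is open. With the synthetase derepressed, butyryl-CoA could accumulate and tie up the small CoA pool, making oxidation the next limit. A library of single insertions never tests that combination.

The double mutant might add nothing if accumulating butyryl-CoA induces the operon by itself. Still, the valerate result suggests that natural induction is inadequate for a closely related substrate. Carrying extra strains costs little, while discovering the second bottleneck afterward costs six weeks.

I am confident that the first repressor is the main barrier, and I think it more likely than not that removing both will give faster growth. I would build the double deletion now, making both singles in the same round, and choose among them by growth rate and lag in pure culture on butyrate.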